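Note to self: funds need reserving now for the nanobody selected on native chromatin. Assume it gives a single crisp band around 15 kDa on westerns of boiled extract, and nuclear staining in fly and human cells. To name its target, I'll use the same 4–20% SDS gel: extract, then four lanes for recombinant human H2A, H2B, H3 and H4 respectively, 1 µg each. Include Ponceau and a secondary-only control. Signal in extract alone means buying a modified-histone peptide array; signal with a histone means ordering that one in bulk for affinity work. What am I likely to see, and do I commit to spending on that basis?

This nanobody was selected against folded chromatin, where histones exist as pairs within nucleosomes. A band from boiled extract tempts me to assume that it reads a linear sequence, but I should follow the proteins a little further. In the extract lane, H2A and H2B, both about 14 kDa, run almost together, with H3 close by. They land on the same narrow strip of membrane, lose their SDS during transfer and washing, and sit for an hour or more in blocking buffer. Some can plausibly refold there and pair up, restoring a surface such as the H2A–H2B acidic patch. That would give one crisp band around 15 kDa.

In the recombinant lanes, each histone goes through the same wait with no partner. If the epitope spans a dimer, all four lanes will be blank, even though no modification is involved. Staining in both flies and humans fits a conserved folded surface just as well as a conserved mark, so it cannot separate them.

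Ponceau will exclude failed transfer, the secondary-only control will exclude a band from the detection reagent, and 1 µg is ample for an antibody that sees its target in extract. Species mismatch is no concern when it already stains human cells. None of this supplies the missing partner, however.

Given the selection, I think signal in extract alone is the likeliest result, with an H2A–H2B epitope my leading explanation, although a linear epitope or a modification remains possible. Under the present rule I could buy a peptide array that contains nothing the nanobody can bind.

I would reserve the money without committing it, and add two lanes to the same gel, one with H2A and H2B mixed and one with H3 and H4 mixed. If a single histone lights up, I would order that one. If only a mixture does, I would order that pair and do the affinity work on the refolded complex. Only if extract remains the sole positive would I buy the array.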